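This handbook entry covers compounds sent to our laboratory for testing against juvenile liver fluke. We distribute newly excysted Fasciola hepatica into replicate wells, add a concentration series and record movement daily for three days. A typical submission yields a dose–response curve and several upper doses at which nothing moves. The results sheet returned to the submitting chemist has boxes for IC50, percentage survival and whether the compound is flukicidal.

1. **Plan a viability stain before setting up.** Movement cannot fill the last two boxes. Fully paralysed juveniles may live for days at around a thousand times the motility IC50, so even a very potent compound may kill few of them.

2. **Include solvent wells and a killing control.** Use 40 µM triclabendazole for 72 hours on a susceptible strain. These wells will show whether both dyes work.

3. **Read movement through 72 hours against controls of the same age.** Some effects develop slowly, and control activity can rise during culture. Label the result "motility IC50".

4. **Straight after the last reading, give the same flukes three washes in phosphate-buffered saline at 37°C.** This removes the test medium and ties both measurements to the same animals.

5. **Stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide.** Keep the plate dark at 37°C for 20 minutes, then photograph both channels. Green shows enzyme activity in intact cells, while red shows damaged membranes.

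6. **Inspect the controls before scoring.** Solvent wells must be green and killed wells red, or the test is unreliable. Count green alone as viable and red alone as dead, and tally unclear animals separately.

7. **Fill the survival box from the stain.** Use 100 × number viable / number examined, with counts and replicates for every dose. Tick "flukicidal" only for confirmed death.

8. **If there was no stain, write "not determined".** Give the number moving and recommend staining. Never enter 0% just because the box expects a number. Repeating the movement assay cannot resolve this, and the sparse evidence offers no conversion factor.

9. **Describe green, motionless flukes as immobilised but viable at that time.** Paralysis may still be useful in treatment. Test recovery by washout and continued culture, since staining proves neither recovery nor infectivity. Validate the procedure afresh for adults or other species.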